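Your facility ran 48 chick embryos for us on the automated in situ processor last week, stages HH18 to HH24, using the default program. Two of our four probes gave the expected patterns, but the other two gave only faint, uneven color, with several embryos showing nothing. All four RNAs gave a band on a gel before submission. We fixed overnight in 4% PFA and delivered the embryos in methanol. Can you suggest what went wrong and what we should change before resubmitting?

Most likely those two probes are weaker, or their targets less abundant, and the default program didn't develop them long enough. The two good patterns suggest that your fixation and the run were basically sound, so keep your preparation the same.

A gel band shows that RNA was made, but not that it is labeled or antisense. Before resubmitting, confirm each template's identity, orientation and polymerase, then dot blot a dilution series beside a successful probe and detect with anti-DIG. Remake any weak probe with fresh labeling mix, aiming for 500 to 1,000 bases. If labeling is comparable, we should try about 1 µg/ml and longer color development, finished by hand. Short or cross-species probes may also need hybridization about 5°C cooler.

Penetration is the next possibility, and matters more for deep expression. If the blanks were mostly HH22 to HH24, the older embryos probably need longer proteinase K. Remove the membranes, puncture the brain vesicles and sort them by stage. Please also send us the failed embryos' positions, so we can check for clustering that would suggest a fluid delivery problem.

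I'd start with a dozen embryos, testing both probes at two digestion times alongside a successful probe, at a stage with known expression. If they remain faint, confirm expression by RT-PCR, then try a different probe region or HCR.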